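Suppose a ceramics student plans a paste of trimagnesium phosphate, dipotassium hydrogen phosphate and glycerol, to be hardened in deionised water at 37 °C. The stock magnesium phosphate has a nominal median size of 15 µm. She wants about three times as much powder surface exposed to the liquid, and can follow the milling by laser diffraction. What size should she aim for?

Laser diffraction converts scattered light into the diameters of equivalent spheres, so begin with a sphere of diameter d and density ρ. Its area is πd² and its mass is ρπd³/6. Dividing gives the surface per unit mass, S = 6/(ρd). For two powders with similar particle shapes and relative spreads of size, S₂/S₁ = d₁/d₂. Tripling the surface therefore requires d₂ = 15/3 = 5 µm.

This calculation says nothing about which crystals will grow. That omission matters when a glycerol paste contains trimagnesium phosphate and diammonium hydrogen phosphate and is meant to yield struvite. There, grinding to a few micrometres nearly eliminates the struvite in favour of dittmarite, and consumes no more of the starting powder.

Both of those minerals contain ammonium, however. Her salt is a potassium phosphate and her bath is deionised water, so she has no ammonium struvite to lose. She can size the powder by its surface in the ordinary way. She should mill in stages, measure after each, and stop near 5 µm.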